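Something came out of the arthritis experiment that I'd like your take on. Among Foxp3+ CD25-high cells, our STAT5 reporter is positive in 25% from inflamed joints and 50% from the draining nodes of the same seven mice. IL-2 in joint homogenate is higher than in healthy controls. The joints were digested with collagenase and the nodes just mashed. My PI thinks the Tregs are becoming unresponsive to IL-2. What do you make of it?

I wouldn't conclude that they're unresponsive yet, because tissue and processing are confounded. Your PI could be right, but I'd consider these explanations in roughly this order:

1. Digestion changed the measurement. Time at 37°C without IL-2 lets a fast reporter decay, while contaminating proteases can clip CD25 and change who enters your gate. Decay matters less with a stable fluorescent protein. Split each node, mash half, and put the other half through the full joint protocol. If it falls towards 25%, processing could explain the gap, and you should shorten the digest and treat both tissues alike.
2. Joint Tregs see less IL-2. Homogenate doesn't measure what is available to them, and your comparison is with healthy joints, which says nothing about the draining node. Activated effectors may also compete for it.
3. You're comparing different Treg populations. Joints are rich in effector Tregs, which depend less on IL-2 than resting node Tregs. Compare CD44-high, CD62L-low cells at both sites, and reanalyse your existing files using all Foxp3-positive cells.
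4. Their IL-2 signalling really is impaired, perhaps through inflammation-induced SOCS proteins.

Do the split-node control first, and test responsiveness directly in the same session. Rest joint cells and both node preparations for 30 to 60 minutes, then give 0, 1, 10, 100 or 1,000 IU/ml IL-2 for 15 minutes at 37°C. Fix immediately, permeabilise with methanol, and stain for pSTAT5, CD4, Foxp3 and CD25, having checked that your antibodies tolerate the protocol. If cells are scarce, pool joints and use 0, 10 and 1,000. Keep a low dose, since saturation can hide reduced sensitivity.

If joint Tregs match digested node Tregs, they can respond, and limited IL-2 access becomes the better explanation. A shifted curve or lower plateau at matched CD25 levels would support your PI. If digestion itself ruins the response, stain for pSTAT5 and Foxp3 in sections of promptly fixed synovium and node.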